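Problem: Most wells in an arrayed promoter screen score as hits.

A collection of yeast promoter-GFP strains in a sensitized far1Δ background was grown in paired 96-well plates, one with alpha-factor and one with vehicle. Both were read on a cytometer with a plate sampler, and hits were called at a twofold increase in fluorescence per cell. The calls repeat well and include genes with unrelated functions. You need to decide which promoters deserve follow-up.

Likely cause: Pheromone signaling increases reporter protein per cell regardless of promoter. In sensitized strains this can reach roughly three- to fourfold, enough to carry unregulated promoters past your cutoff. It multiplies any specific effect, so a well that looks unchanged may contain a repressed promoter.

Retesting hits for dose response or Ste12 dependence will not clear the list, because the general increase has both properties. The far1Δ allele prevents arrest, but the cells still shmoo and brighten.

Remedy: The essential changes are to correct for side scatter and to score against constitutive promoters.

1. Add wells with PGK1 and TDH3 promoters driving the same GFP at the library's locus and in its background. Include these and a reporter-free strain on each plate, for every dose and time.
2. Save side scatter (SSC), and inspect the automatic gates. A gate drawn on untreated cells may discard shmoos.
3. Subtract the reporter-free signal for the matching treatment to get F. Calculate R = F(treated)/F(untreated).
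4. Using linear values, calculate N = F/SSC for each well, followed by N(treated)/N(untreated).
5. Examine the constitutive wells first. Their normalized ratios should be close to one. Otherwise, scatter has not captured the increase adequately, and you should not call hits from those normalized values.
6. Take the constitutive wells' raw fold change as B and calculate R/B as a second estimate, including replicate error from both terms. Always measure B, since the rough size given above applies to strains that lack SST2 and BAR1 and overexpress the receptor.
7. Treat corrected scores near one as showing no detectable specific regulation. Take promoters clearly above or below one forward to mRNA measurement.

Keep raw and corrected scores in the hit table. If you cannot run the controls, state that the screen does not separate promoter regulation from a general gain in reporter per cell.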